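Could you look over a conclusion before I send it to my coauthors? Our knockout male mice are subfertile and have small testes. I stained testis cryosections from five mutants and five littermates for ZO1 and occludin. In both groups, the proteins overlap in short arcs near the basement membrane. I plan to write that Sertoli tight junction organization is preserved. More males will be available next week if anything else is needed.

Those arcs are edge-on cuts through a mesh that runs parallel to the tubule wall. A badly fragmented mesh can give the same arcs, with both proteins still overlapping. For now, write only that ZO1 and occludin remain basal.

Use next week's males to see the mesh face-on in whole mounts. Tease fresh tubules apart, treat with 1 mg/ml collagenase for 5 minutes at room temperature, and wash. Fix for 5 hours at 4°C in 1% paraformaldehyde in PBS with 2 mM CaCl₂. Permeabilize, block, and stain for ZO1 and the Sertoli nuclear marker WT1. Make maximum-intensity projections of confocal stacks through the near junctional layer, leaving out the far wall because its signal could fill gaps.

Examine several regions per mouse, asking whether ZO1 outlines each cell or breaks into pieces. Littermates processed alongside must show a connected network, or you should suspect the preparation. If the mutants show one too, report grossly continuous ZO1. Sensitivity to mild defects is unknown, and sealing needs a separate tracer test.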